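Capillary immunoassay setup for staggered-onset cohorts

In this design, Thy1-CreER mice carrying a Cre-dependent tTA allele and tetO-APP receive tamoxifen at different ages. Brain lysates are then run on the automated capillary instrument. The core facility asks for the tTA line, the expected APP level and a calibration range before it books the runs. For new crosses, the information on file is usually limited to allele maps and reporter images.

1. **Base the booking on the nearest complete cross.** For neuronal CreER with tetO-APP, that favors ROSA-LNL-tTA, at roughly double to triple normal APP. Maps and reporter images favor CAG-driven ztTA, but that converter can leave this responder silent.
2. **Enter "near endogenous" for an untested ztTA cross.** A stronger promoter cannot compensate for a break elsewhere in the relay.
3. **Calibrate from 0.5 to 4 times endogenous.** Standards placed only at high levels would miss a nonexpressing sample.
4. **Run young animals before filling the age groups.** Use about four each of induced triples, uninduced triples, converter plus responder, responder alone and nontransgenics. Otherwise you might age a silent cohort for a year. Check tamoxifen tolerance separately in older mice, which die more readily.
5. **Confirm human APP first.** Use 6E10 and a known positive lysate, so that a missing peak is interpretable.
6. **Divide each Y188/GAPDH ratio by the nontransgenic average.** This puts failure at 1.

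Evidence against ztTA is narrow and the cause is unknown, so treat the first run as your own test of it.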